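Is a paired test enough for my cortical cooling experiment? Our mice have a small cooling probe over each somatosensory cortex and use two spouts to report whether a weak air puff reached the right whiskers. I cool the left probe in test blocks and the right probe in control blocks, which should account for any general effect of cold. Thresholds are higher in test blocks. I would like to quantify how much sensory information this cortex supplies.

Best answer: You need blocks with both probes cold before any test can answer that. Inactivating a single hemisphere can tilt the decision itself, perhaps by upsetting competition between downstream circuits. Cooling opposite the puff may make mice answer "no" more readily, and cooling on the puff's side may make them answer "yes", even without a puff. Your control could therefore widen the threshold gap. Using warm blocks as the reference still leaves the contralateral bias in.

Counterbalance left, right, bilateral and warm blocks. Hold each cooled site at the same temperature, record to verify similar suppression, and present all puff strengths plus blanks throughout.

Fit a logistic curve of "yes" responses against strength for each block type. The intercept measures bias and the slope measures sensitivity, whereas threshold mixes them. Relative to warm blocks, look for opposite unilateral changes in intercept and false alarms that disappear bilaterally. If they do, the bilateral slope loss estimates the sensory contribution, which could be slight.

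The evidence is optogenetic and inconsistent across labs, so establish whether cancellation occurs with cooling.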